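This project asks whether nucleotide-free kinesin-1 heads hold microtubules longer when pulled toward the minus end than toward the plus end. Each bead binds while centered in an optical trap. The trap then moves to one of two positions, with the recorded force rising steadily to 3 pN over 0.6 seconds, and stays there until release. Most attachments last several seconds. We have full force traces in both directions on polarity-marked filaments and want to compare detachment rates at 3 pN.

We will compare plateau lifetimes directly. Such comparisons can mislead when a trap jumps almost instantly, loading the bond at thousands of piconewtons per second and possibly changing how it breaks. Here the force takes 0.6 seconds to reach 3 pN. That is 5 pN/s, already the pace of a slow ramp, so there is no loading spike and no reason to add a separate ramp experiment.

1. We will start each clock when the plateau is reached. Releases during the rise will be tallied separately.
2. Attachments still intact when recording ends will be treated as right-censored.
3. For each direction, we will estimate the rate as the number of plateau releases divided by total attached time at the plateau, including censored time.
4. We will inspect the survival curves for single-exponential behavior and report the full curves if one rate describes them poorly.
5. We will bootstrap over beads to obtain a 95% interval for the ratio of rates.

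An interval excluding one will be reported as direction-dependent detachment at 3 pN.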